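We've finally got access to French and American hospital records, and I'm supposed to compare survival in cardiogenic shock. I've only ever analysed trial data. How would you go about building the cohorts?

I'd write the protocol as you would for a trial, with eligibility, time zero and outcome, then apply it identically in both countries. The big difference is that diagnoses were recorded for billing, so coding habits and admission rules partly decide who gets in.

- Include adults with R57.0 in any diagnosis position, using years from 2016 onward to avoid the American ICD-9 transition. Analyse infarct-related shock separately, and flag cardiac arrest and cardiac surgery.
- Merge transfers into one episode and keep each patient's first, with a year of lookback for comorbidities.
- Start the clock at first admission, since shock onset is rarely dated.
- Use 30-day mortality from linked death records. Failing that, use hospital mortality, remembering that earlier American discharge hides deaths.
- Match the populations. If your American source is Medicare, restrict both to age 66 and over.
- American emergency department deaths may be billed as outpatient visits, flattering inpatient survival. The effect in shock is uncertain, so check French practice and compare arrival-day deaths. If recording differs, also report results with missing deaths added to numerator and denominator, or all same-day stays excluded in both countries.

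Standardize for age, sex and cause first. Add comorbidities as a second step, because American hospitals tend to code more of them, and don't adjust for treatment in the main comparison.

Before looking at survival, compare cohort flowcharts and population incidence, and have a local coder review each definition. A large incidence gap may mean different thresholds for recording shock. Repeating the analysis in infarct-related shock with ventilation or mechanical support is a useful check, although treatment practices differ too.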